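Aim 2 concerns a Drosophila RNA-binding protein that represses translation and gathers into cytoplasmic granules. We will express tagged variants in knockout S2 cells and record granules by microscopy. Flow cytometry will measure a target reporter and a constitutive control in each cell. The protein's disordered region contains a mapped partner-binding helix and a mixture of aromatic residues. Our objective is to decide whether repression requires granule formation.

A quick comparison with a mutant lacking all aromatics outside the helix could wrongly credit granules with repression. TDP43 illustrates why. Its exon skipping relies on two tryptophans beyond its conserved helix, yet it condenses without them. Conversely, phenylalanine-to-serine changes alone prevent its condensation and largely retain splicing.

Because the expendable type may differ in our protein, we will count each aromatic type outside binding elements and convert the most frequent to serine. We will broaden this only if condensation continues. Less frequent types will be mutated independently, with inactive but condensing variants taken to suggest additional roles.

The primary comparison will use the least altered variant that fails to condense at matched cellular concentration, confirmed using purified full-length protein with and without RNA. The outcome will be the per-cell target/control ratio plotted against tag abundance, calibrated with wild type, a disordered-region deletion and an RNA-binding deletion. Endogenous targets will be checked in stable lines near native expression.

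Preserved repression will argue against a requirement, without excluding submicroscopic clusters. Lost repression alone will be reported as inconclusive.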